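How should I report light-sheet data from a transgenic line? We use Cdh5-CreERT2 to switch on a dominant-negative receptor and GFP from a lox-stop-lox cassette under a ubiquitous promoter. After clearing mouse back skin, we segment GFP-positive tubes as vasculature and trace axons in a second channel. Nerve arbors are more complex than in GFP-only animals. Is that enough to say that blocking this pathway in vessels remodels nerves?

Not yet. Switching a transgene on depends on the same recombination as knocking a gene out. Perineurial cells around skin nerves express VE-cadherin and recombine with Cdh5-CreERT2. Their weaker Cdh5 expression offers no protection afterward, because the ubiquitous promoter takes over. Losing receptor function in these cells can affect branching, though support is narrow and your pathway needs its own test.

Your vascular mask probably includes nerve sheaths. Add CD31 and inspect confocal slices through thick bundles. A GFP-positive, CD31-negative wall enclosing axons indicates perineurium. Check whether those cells express the receptor you are blocking.

The decisive step is to activate the cassette in each candidate separately. Krt19-CreERT reaches perineurium without skin vessels. Since it labels few sheaths, compare branch points per GFP-positive nerve structure with GFP-only controls, and don't treat a null result as exclusion. Match hair cycle stages and confirm that follicles, another target, remain normal. To credit vessels, reproduce the effect using a driver demonstrably inactive in perineurium.

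Until then, report that expression in Cdh5-expressing cells alters nerves, with endothelial and perineurial contributions unresolved.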